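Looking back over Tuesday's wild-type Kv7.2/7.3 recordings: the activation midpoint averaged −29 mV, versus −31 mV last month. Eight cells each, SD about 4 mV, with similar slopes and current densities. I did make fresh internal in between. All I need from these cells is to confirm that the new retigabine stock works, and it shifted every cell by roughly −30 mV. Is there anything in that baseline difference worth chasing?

No, there's nothing worth chasing. With eight cells per group and an SD of 4 mV, the standard error of the difference is 2 mV, so my 2 mV gap is ordinary sampling variation (p about 0.3). The similar slopes and current densities give me no reason to suspect the fresh internal.

Each cell also served as its own control, and a shift of roughly −30 mV is what I'd expect from about 10 µM retigabine. The stock works.

I'll note the stock and internal batch dates, keep single-use aliquots at −20 °C away from light, and get on with the experiments.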